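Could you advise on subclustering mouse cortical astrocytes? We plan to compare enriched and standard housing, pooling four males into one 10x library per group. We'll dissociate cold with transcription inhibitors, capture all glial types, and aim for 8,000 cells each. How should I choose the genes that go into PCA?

Dissociation stress is the usual fear, but your cold, inhibited preparation should keep that small. I'd think more about each group being prepared just once. Any quirk of a preparation is stamped on all its cells, and clustering can sort by that stamp as readily as by biology. Your astrocytes could split by library, and you would credit the housing.

In mouse 10x data, Cmss1 and Cdk8 can run high in one library across cell types, possibly through misassigned ribosomal RNA reads. They look like ordinary coding genes, so standard lists miss them. Add both, with Gm42418 and Malat1, to your mitochondrial, ribosomal, sex and dissociation exclusions.

To find others, compare the libraries within each major cell type before subsetting, and flag genes moving more than twofold in the same direction everywhere. Exclude scattered, unrelated ones, but keep coherent programs. Then select 3,000 variable genes, drop the exclusions, and run PCA on the top 2,000 remaining, leaving the counts intact.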